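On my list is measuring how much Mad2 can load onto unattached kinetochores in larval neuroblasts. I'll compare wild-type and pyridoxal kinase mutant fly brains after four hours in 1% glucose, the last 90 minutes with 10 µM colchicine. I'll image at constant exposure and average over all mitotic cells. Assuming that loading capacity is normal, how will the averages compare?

I'm using a drug to put every cell into one reference state, then measuring as though they had all arrived. If a group resists the drug, its average mixes two states, and the difference gets blamed on the molecule being measured.

My reference state is having no spindle. Wild type will get there, but approximately 40% of the mutant's mitotic cells won't. Attached kinetochores shed Mad2, so the mutant average will probably be lower, mimicking a loading defect.

I'll co-stain for tubulin and compare only spindle-free cells. To get more of them, both genotypes will have 1.7 mM tyrosine throughout, which should cut resistance to a little under a fifth. It has no detectable effect on chromosome breakage, but I'll check Mad2 without it too. Pyridoxal phosphate would also aid arrest, but it rescues the mutant's breakage and might erase a real Mad2 difference, so it stays in a separate rescue control.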